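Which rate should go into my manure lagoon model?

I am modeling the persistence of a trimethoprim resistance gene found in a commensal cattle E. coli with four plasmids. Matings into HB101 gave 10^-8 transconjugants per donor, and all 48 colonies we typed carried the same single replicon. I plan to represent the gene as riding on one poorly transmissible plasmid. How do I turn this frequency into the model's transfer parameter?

Colonies that rare can arise in two stages: the gene transposes onto, or its plasmid fuses with, a conjugative plasmid, which then carries it across. Your frequency may combine both. Your single product may also reflect HB101, because even recA⁻ laboratory recipients can yield different products at similar frequencies.

Settle the model's structure first. Mate about four donor cultures with each of three counterselectable strains, such as HB101, DH5α and E. coli C. Type 20–30 colonies apiece for the gene and all replicons, and compare product structures with the donor's plasmids. Not every lab sees a recipient effect, so keep the tallies separate to check yours.

Next, transform each product into a shared plasmid-free host and re-mate into both a common recipient and the original one. If transfer soars, model rearrangement and onward spread separately. Rearrangement frequency is roughly the initial frequency divided by the conjugative plasmid's own. If the latter were 10^-2, you would get 10^-6, and your current model could understate onward transfer a millionfold. None of these plate values is a lagoon rate.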